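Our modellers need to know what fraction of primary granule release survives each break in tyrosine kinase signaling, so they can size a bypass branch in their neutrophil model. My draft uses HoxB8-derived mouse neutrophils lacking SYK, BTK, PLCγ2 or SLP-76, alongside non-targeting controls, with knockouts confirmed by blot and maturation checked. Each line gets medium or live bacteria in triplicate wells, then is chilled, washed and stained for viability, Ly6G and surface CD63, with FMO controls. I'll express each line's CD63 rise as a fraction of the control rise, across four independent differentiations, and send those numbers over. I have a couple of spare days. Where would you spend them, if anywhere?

The modellers will read each fraction as granule contents released, while the cytometer reports CD63 left on the surface of surviving cells. Dividing by the control rise converts one into the other only if a given amount of release produces the same staining in every line.

What else might differ between the lines? Maturation has been checked, dead cells are excluded, and the medium wells account for resting CD63. Four differentiations cover batch variation, so a fifth would add little.

The handling of bacteria is harder to dismiss. These proteins, particularly SYK, also contribute to phagocytosis and membrane traffic. Primary granules can fuse with a sealed phagosome, with one still open to the medium, or with the plasma membrane. A control cell could spill contents through a closing phagosome and carry the CD63 inside, while a knockout that engulfs poorly leaves its CD63 exposed. Slower retrieval of surface CD63 would likewise make the knockout brighter for the same release.

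Would that matter here? If a knockout released 20% as much as the control but retained twice the surface signal per granule, you would report 40%, doubling the apparent bypass. This is only a risk, but it would recur in every differentiation, and FMO controls could not reveal it.

The liquid discarded before staining offers a more direct measure. Myeloperoxidase in it reflects escaped granule contents, and an immunoassay avoids bacterial interference with enzyme activity. Expressing it against each line's total content also allows for unequal granule stores. Because ruptured cells release it too, and may vanish before viability staining, the measurement needs an accompanying LDH reading.

I would spend the two days running the existing stimulation on all five lines, pairing CD63 with the percentage of myeloperoxidase released above medium alone. If the knockout-to-control fractions agree within replicate scatter and lysis is low, send the CD63 numbers. If they diverge, collect supernatants across the four differentiations and size the branch from those, shortening the stimulation if lysis is appreciable.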